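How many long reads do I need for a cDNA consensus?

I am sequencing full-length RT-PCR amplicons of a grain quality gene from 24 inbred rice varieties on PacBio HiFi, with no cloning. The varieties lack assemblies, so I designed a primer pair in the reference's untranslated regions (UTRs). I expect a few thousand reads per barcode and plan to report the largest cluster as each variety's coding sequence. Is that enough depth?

That is ample depth, but you need a second forward primer. Reads sample the PCR product just as colonies do. An inbred variety can have duplicated first exons spliced to shared downstream exons, and if their 5′ UTRs differ, one transcript may amplify far better. Your largest cluster can then be a minority transcript at any depth.

1. Search the reference for additional exon copies, extending many kilobases upstream. Copies identical there may differ in your varieties.
2. Design at least two non-overlapping 5′ UTR primers, one close to the start codon and one farther upstream. Run each separately with a common 3′ UTR primer on all 24 varieties, however good the first product looks. This is the essential change.
3. Give each combination of variety, tissue and primer its own barcode. Retain all product sizes, since a longer product may represent another copy.
4. Count each barcode separately. Seeing a form at amplicon frequency f at least once with 95% probability takes ln(0.05)/ln(1−f) reads, or 29 at 10%. Extra reads help detection and leave the bias unchanged.
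5. Cluster with the UTRs still attached. A small cluster combining a coding variant with its own UTR suggests another copy. Check the other primer's reads before filtering it out.
6. Report one sequence if both primers support it and no alternative recurs apart from splice variants, allowing for background read errors. Otherwise, sequence the genomic locus, upstream region included, assign transcripts to copies or alleles, and report each confirmed form.
7. If abundance matters, use 5′ RACE from a shared exon. To find which varieties carry each copy, use copy-specific genomic PCR and confirm absences by sequencing.

Evidence for such reversals is thin, and their frequency is unknown. Comparing your two barcodes checks for one at your locus, although a sufficiently divergent copy could evade both primers.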